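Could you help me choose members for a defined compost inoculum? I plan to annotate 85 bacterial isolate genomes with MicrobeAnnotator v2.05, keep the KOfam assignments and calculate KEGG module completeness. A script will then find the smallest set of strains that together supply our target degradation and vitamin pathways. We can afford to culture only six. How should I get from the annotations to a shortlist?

Clean the calls before selecting strains. This version accepts even very weak hits to KOfam profiles lacking bit score thresholds, so your script could favor a strain whose short pathway rests on one bad match.

List your release's thresholdless KEGG Orthologs (KOs), inspect the matching calls' e-values and remove those calls. For proteins left unannotated, gather hits to profiles with thresholds, requiring at least half the threshold and an e-value of at most 1e-5. Assign a KO only if they all agree.

Recalculate, treating modules lowered by removal as unresolved. Rescued calls are less well supported, so check alignments, domains and neighboring genes before letting one, or a short module, decide a place among your six.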